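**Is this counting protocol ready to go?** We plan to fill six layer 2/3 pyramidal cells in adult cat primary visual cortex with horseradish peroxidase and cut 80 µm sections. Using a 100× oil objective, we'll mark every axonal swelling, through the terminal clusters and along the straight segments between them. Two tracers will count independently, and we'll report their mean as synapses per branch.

**Best answer:** Your tracers will be naming objects from their outlines without seeing inside them. Whenever that happens, anything else with the same shape joins the tally, however well the observers agree. Microscopists meet this with purified septin proteins, whose regularly spaced lumps look like protein domains but are probably lipid carried over from the bacteria that made them.

An axon can bulge around a release site, but also around mitochondria with no vesicles. In these cells, such bulges are common on the straight linking segments, where your protocol would report about 1.8 times too many synapses.

So change the analysis before you start. Only about half of linking swellings form synapses, whereas nearly all cluster swellings do. Have the tracers tag each swelling by compartment, and record its size and their inclusion threshold. Multiply cluster counts by 1 and linking counts by 0.55. That second factor rests on little material, so also report the estimates using 0.4 and 0.7.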